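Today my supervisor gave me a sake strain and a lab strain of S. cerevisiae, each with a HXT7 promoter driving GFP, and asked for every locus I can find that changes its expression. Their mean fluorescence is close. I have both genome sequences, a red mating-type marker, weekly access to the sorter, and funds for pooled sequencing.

Those close means could conceal many alleles pulling in opposite directions. If I sort after one meiosis, linked opposites will largely cancel, however hard I select. Breaking up the blocks has to come first.

After sporulating the hybrid, I'll put its spores through two rounds of random mass mating and sporulation, with large populations and no selection. Only then will I gather over a million haploids of one mating type and keep about 100,000 from each 5% tail of size-adjusted GFP. Two repeat sorts would boost faint signals, but I won't trade a meiosis for them.

I'll sequence the tails and controls from either side of a mock sort. Observed and expected allele counts give G = 2Σ O ln(O/E), which I'll sign by frequency difference and tricube-smooth over about 40 kb. Control peak counts will guide my threshold for calling peaks and troughs.

Reports of the benefit conflict, so I can't assume it for this cross. I'll carry a one-meiosis population alongside, and test replicate agreement against shuffled peak positions.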